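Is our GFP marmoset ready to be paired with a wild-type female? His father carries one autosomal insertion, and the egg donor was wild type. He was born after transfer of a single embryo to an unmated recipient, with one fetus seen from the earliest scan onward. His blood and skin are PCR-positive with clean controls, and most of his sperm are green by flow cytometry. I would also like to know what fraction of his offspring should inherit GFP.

Yes, accept him as a carrier and pair him. Blood, skin and sperm fluorescence can mislead when a marmoset has shared fetal circulation with a transgenic littermate. Yours developed alone from a single embryo, so the DNA you amplified is his own, and he needs no extra confirmation.

With one inherited, hemizygous insertion, he should transmit GFP to half his offspring, regardless of the percentage of green sperm. If those offspring arrive as twins or triplets, genotype them from fibroblasts depleted of blood cells.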